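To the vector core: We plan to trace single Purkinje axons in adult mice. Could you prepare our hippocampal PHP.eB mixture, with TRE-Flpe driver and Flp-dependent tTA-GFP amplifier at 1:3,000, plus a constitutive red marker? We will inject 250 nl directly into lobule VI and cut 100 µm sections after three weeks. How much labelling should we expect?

Delivery is the usual concern, but PHP.eB does infect Purkinje cells when injected locally, as yours will be. We would look instead at the dose, which was chosen for one target and is going to another. Targets differ in how much input they need, and one that gets too little can look wholly unresponsive. A rat's chin, tested during feeding, often ignores every filament in the series used for paws, yet the animal withdraws from a stiffer one.

Your stimulus is the driver, whose leaky Flpe must recombine an amplifier before feedback makes the cell bright. Purkinje cells need much more of it than CA1 neurons, probably because promoter activity, leakiness and genome uptake differ. Expect plenty of red cells and few or no green axons, which you could mistake for a method that fails in cerebellum.

We suggest about 1:30, which is 30–300 times more driver than suits hippocampus. With equal titres, that is 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted marker. Roughly a tenth of infected Purkinje cells should light up, though the evidence is thin, so try 1:10 and 1:100 too. If axons overlap, reduce only the driver, because activation falls nonlinearly when the whole mixture is diluted.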